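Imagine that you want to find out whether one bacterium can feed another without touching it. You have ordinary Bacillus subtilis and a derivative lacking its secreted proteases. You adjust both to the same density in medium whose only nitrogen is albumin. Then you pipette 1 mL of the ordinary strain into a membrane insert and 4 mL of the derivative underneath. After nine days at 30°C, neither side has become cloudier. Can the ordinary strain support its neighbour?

Begin by counting who shares the liquid, on both sides of the membrane. The starting non-producer fraction is f = DnVn / (DnVn + DpVp). D means cell density, V means volume, and n and p label non-producers and producers. Your equal densities cancel, leaving four over five. You made a culture of 80% non-producers.

You might expect that just to lengthen the lag. But only producers pay for protease, while everyone eats what it releases, and you cannot count on each producer making extra. Probably too little remains to build new producers. As rough model guides for Bacillus, expect to lose a third of the yield at f = 0.1, most at 0.5, and nearly everything above 0.75. Your clear wells therefore don't rule out feeding.

So reverse the placement. With producers in the 4 mL compartment, f is 0.2, and both strains should grow.

Now add controls. Confirm that the derivative alone cannot grow on albumin. Put producers in the insert over cell-free medium, because growth there shows that dilution alone doesn't explain the failure. Repeat both pairings on glutamate, where neither strain needs the enzyme.

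Your swap changed position as well as ratio, so next choose one layout and vary the inoculum ratio and albumin concentration within it. For static cultures at 30°C, start with nine days on albumin and three on glutamate, but follow each mixture to its own plateau. Record total yield and non-producer relative fitness, which is final fraction divided by initial fraction. A strain can gain share in a failing culture. Remember also that starved Bacillus forms spores, so a clear well may be alive.

These thresholds rest on narrow evidence, and labs studying other organisms see different outcomes, including mixtures that catch up with or outyield pure producers. Your own series will tell you which applies.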